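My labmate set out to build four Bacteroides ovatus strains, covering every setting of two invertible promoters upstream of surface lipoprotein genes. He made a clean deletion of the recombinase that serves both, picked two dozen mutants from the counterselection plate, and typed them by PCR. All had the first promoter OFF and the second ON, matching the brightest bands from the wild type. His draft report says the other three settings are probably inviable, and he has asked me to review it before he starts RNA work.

Calling those settings inviable would mistake a sampling problem for biology. Removing a recombinase leaves each cell as it was, and the wild-type bands suggest that most were already OFF/ON. Mutants from one plate may also be siblings. Even among independent clones, a setting at 1% takes about 300 picks to find with 95% probability, from n = ln(0.05)/ln(1 − p).

He should restart inversion in a mutant he already has, using a replicating shuttle plasmid that expresses the recombinase. This can flatten the wild-type skew. Once PCR of the selected culture shows abundant ON and OFF forms at both sites, he should grow several lines without antibiotic and identify colonies that have become sensitive. These are frozen again, potentially in new settings. He can type about 30 initially, expand as needed, and verify plasmid loss, gene absence and stability after passage.

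The flattening is documented for just one recombinase, so the PCR before curing is essential. Any setting still missing should be attempted by allelic exchange before he says anything about viability.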